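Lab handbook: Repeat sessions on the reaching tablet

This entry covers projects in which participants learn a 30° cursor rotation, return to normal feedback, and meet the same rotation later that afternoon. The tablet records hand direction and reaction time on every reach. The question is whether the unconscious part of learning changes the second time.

The usual approach interleaves "stop aiming" probes, but these can retain some strategy. Because people aim much more early in relearning, probes can suggest implicit savings where none exists.

1. Subtract reported aim from hand angle on every reach, or use a fixed-direction cursor that participants knowingly ignore. Both avoid switching instructions.
2. End each exposure with ten no-feedback cycles aimed at the target, after equal pauses, to corroborate the estimate.
3. Wash out fully, because residual adaptation imitates savings.
4. Judge reduced relearning against first-time learners given matched normal-feedback practice, because washout feedback itself suppresses adaptation.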